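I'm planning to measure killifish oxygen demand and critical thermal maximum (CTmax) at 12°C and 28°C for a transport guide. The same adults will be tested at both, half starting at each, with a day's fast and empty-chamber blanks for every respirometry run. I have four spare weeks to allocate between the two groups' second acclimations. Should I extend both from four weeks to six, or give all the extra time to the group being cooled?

Bacterial oxygen use is the usual worry, but your blanks cover it.

Dividing time equally assumes that each earlier condition fades equally fast. Living things can hold on to some experiences well beyond a standard recovery. Unpurified heart cells made from stem cells, for example, still conduct poorly ten days after a late replating, while those moved young recover. The reason is unknown.

Your slow recoverers are the fish leaving warm water. Measured too soon, they would make your guide understate the oxygen needs of cold-kept fish and overstate their heat tolerance.

Four weeks after cooling, killifish previously acclimated and tested warm still have lower metabolism and about 1°C higher CTmax. Fish going the other way show no detectable order effect by then, so the two groups' errors won't cancel.

Give the cooled group all eight weeks. That isn't proven sufficient, so look for a plateau in spare fish with the same history, using fresh individuals each time. Then compare orders at each temperature. If a gap remains only at 12°C, base the guide on first-period measurements.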